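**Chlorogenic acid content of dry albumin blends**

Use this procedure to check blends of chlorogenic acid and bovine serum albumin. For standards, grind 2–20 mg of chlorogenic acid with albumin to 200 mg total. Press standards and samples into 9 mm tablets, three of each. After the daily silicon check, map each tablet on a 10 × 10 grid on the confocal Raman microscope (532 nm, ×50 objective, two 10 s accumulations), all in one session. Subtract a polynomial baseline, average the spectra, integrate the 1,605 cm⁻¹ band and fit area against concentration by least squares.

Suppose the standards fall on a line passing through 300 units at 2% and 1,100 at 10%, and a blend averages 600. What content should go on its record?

If your result were wrong despite a good silicon check and a straight calibration, the first suspect would be albumin, whose aromatic residues scatter near 1,605 cm⁻¹. Your standards contain the same protein, though, so its contribution is already in the line. The slope is 100 units per percentage point and the intercept is 100 units, consistent with a modest albumin background. The fall in albumin as chlorogenic acid rises is linear and is absorbed into the slope. To shift your answer by even half a percentage point, that background would have to differ by about half between blend and standards, which is unlikely with the same materials in one session.

The silicon check also cannot see uneven mixing, and a confocal spot can land on a single crystal. However, you average 300 positions over three tablets, and the linear standards suggest that this sampling is adequate. Nothing here suggests that the blend behaves differently.

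Using the full line, the content is (600 − 100)/100, which falls comfortably within your calibrated range. Record 5.0% chlorogenic acid by weight, equivalent to 50 mg/g or 10 mg in a 200 mg tablet.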